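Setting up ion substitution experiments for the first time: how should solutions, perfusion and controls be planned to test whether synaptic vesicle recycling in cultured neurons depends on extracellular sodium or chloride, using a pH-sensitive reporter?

Replace one ion at a time, and compare control, substitution and washout in the same boutons.

1. Start with (in mM) 140 NaCl, 2.5 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, plus 10 µM CNQX and 50 µM AP5. Match pH at 7.4 and osmolality within 5 mOsm/kg.
2. For sodium, substitute NMDG titrated with HCl, avoiding NaOH. Confirm effects with choline, adding atropine.
3. For chloride, substitute sodium gluconate, leaving 8.5 mM chloride. Gluconate binds calcium, so match free calcium with an electrode. Methanesulfonate binds much less and is the easier choice without one.
4. In low chloride, trapped buffer can set the final pH of glutamatergic vesicles, so gluconate may leave a plateau even with HEPES matched. Compare chloride and both substitutes in 5 and 25 mM HEPES, and attribute to chloride only what persists throughout, such as slower acidification. Analyse GABAergic boutons separately, using a luminal VGAT antibody.
5. Sodium removal abolishes action potentials, and low chloride alters excitability. Stimulate in normal saline (100 pulses at 10 Hz), then switch immediately using a local perfusion pipe, timing exchange with a dye. Test preincubation separately, since intracellular chloride takes minutes to fall.
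6. Perfuse the bath at 1 to 2 mL/min at constant temperature, leaving five minutes between trains. Include switches between identical salines to reveal artefacts and rundown, and unstimulated substitutions to reveal baseline shifts.
7. Slower decay can mean slower retrieval or slower reacidification. Apply a brief pH 5.5 MES pulse, which quenches surface reporter but spares internalised, unacidified vesicles. Finish with 50 mM ammonium chloride to measure total reporter.

Make the acid solution with the same substitute, or each pulse will restore the missing ion.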